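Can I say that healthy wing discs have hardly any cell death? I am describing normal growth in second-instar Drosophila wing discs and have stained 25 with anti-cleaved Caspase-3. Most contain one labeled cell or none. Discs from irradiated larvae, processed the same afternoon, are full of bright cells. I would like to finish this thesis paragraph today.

**Best answer:** Compare markers first. Your antibody can detect induced death well yet leave normal eye discs nearly blank, so irradiated tissue cannot establish baseline sensitivity. In the eye, anti-cleaved Dcp-1 may reveal missed cells just ahead of the furrow, although results differ between labs for unknown reasons. Young wing discs need their own check.

Stain untreated siblings with Dcp-1 (Cell Signaling, Asp216, 1:200) and Caspase-3 separately, since both are rabbit antibodies. Compare the location and fractional area of labeling. If neither shows much, report little detected apoptosis, without claiming that none occurs.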